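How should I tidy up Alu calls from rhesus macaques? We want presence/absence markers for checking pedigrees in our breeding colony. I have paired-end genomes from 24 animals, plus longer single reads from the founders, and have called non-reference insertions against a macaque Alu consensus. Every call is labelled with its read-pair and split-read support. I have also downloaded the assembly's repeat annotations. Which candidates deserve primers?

Most people drop calls within a few dozen bases of an annotated Alu, but that leaves two sources of useless markers. Ordinary pairs from the tails of the fragment distribution can imply insertions hundreds of bases from an existing Alu. Also, 7SL RNA loci resemble Alu through ancestry, yet carry the class srpRNA and escape an Alu-only selection.

Make two BED files. In the first, extend each 7SLRNA annotation by 200 bp both ways, and reject any overlapping call. In the second, extend every Alu by one fragment length, starting with an upper percentile measured from your libraries. Use this file only against calls supported solely by pairs, which should also have at least two fragments on each flank. Leave other repeat families alone.

Your founders' long, uniquely anchored split reads are unaffected by fragment size, so subjecting them to the second file would waste good markers.

Treat both distances as provisional in macaques. For each evidence type, graph candidate density by distance from Alu and 7SL, and pad until it flattens. Then test a random batch by PCR before ordering the whole panel.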